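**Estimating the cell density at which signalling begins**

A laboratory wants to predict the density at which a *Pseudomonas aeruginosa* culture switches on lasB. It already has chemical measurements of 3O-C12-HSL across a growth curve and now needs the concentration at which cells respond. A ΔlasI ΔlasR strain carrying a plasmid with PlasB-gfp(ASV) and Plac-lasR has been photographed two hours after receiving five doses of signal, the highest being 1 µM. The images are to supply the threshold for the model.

Each cell's brightness arises when LasR binds signal, activates the promoter and drives GFP production faster than decay and growth remove it. A threshold is therefore meaningful only if the receptor is present, GFP has had time to accumulate and the doses span the response. These images establish none of those conditions.

1. **Secure the receptor.** Plac-lasR can supply no detectable LasR activity in this species, even without LacI. Use a ΔlasI host with chromosomal lasR intact. Compare it with the double mutant, both carrying the plasmid, after about six hours in solvent or 1 µM signal. If only the lasR-intact strain responds, treat the chromosome as the source of receptor and set the old images aside. A necessary lasR deletion requires complementation from a validated promoter and a repeat test.

2. **Measure GFP loss.** Move induced cells into buffer without nutrients or signal and fit F(t) = A·exp(−kt) + background. The half-life, ln(2)/k, can be about six hours despite the tag. At growth rate µ, constant production approaches steady state with half-time ln(2)/(k + µ).

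3. **Choose the endpoint.** Follow initially uninduced exponential cells for at least six hours at low and high doses. Weakly stimulated cells turn on later, so early scoring inflates both the threshold and the predicted density. Previously induced cells take longer still to reset.

4. **Find the plateau.** Run solvent and log-spaced doses from about 1 nM to at least 10 µM, since 1 µM may not saturate. Confirm that the curve levels off, then add doses around its midpoint.

5. **Report intensity, fraction ON and growth at each dose.** The fraction saturates before intensity does, and growth changes GFP dilution.

The receptor and timing evidence is narrow, and laboratories differ. Check your own strain and plasmid before passing a threshold to the model.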